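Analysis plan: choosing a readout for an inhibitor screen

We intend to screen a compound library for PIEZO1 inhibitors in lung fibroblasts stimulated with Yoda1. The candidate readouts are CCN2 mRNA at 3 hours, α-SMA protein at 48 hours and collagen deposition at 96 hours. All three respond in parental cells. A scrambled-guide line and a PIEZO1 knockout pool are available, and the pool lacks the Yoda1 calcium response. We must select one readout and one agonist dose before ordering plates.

Selection will rest on how much of each response requires PIEZO1. Simply choosing the largest signal could give us an assay that even a perfect channel inhibitor barely suppresses.

The calcium result cannot settle this, because days of exposure may let Yoda1 act through other routes. Its slow effects often disappear with PIEZO1 loss, even after four days, yet late protein changes can partly survive when early transcript responses are attenuated. Published findings are mixed, so we will test all three candidates.

1. We will treat knockout and scrambled-guide cells side by side at several doses, each with time-matched vehicle, in at least three independent experiments. We will also compare baselines.
2. We will genotype the pool, keep passages low, and reconfirm calcium loss at every passage up to the highest dose.
3. ATP will verify calcium signalling, and TGF-β will verify that the markers remain inducible.
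4. For every readout and dose, we will calculate the retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero indicates full dependence and one indicates none. We will report confidence intervals, since weak control responses make R unstable.
5. We will test the genotype-by-treatment interaction on log values, with experiment as a block. A smooth dose response will not count as evidence of specificity.
6. We will confirm dependence with siRNA, and test the early transcript's calcium requirement with an intracellular chelator.
7. Any residual will remain unassigned until tested in validated null clones. It could reflect functional cells in the pool or off-target activity, and does not by itself show that editing failed.

The screen will use a readout and dose that combine a strong control response with a low, well-estimated R. Late readouts are equally eligible. If none qualifies, we will screen on acute calcium instead.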